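A pharmacologist who finds no drug beyond a skin sample naturally assumes that it cannot cross. But a loosely weighted microneedle patch can lift out under its liquid reservoir, leaving the needles unswollen and delivering nothing.

On printed gene-delivery arrays, one naturally expects rinsing to give cleaner spots. It can instead mix up neighbours, possibly by dislodging vector or weakly attached cells. Both readouts mislead when something assumed to be stationary moves.

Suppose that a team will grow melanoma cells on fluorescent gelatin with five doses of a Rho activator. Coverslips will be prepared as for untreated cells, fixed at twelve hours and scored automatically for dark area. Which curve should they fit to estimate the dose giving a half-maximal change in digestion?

Any fit presumes that the coating stays fixed, yet thin layers yield when pulled. Rho activation promotes contraction, so gelatin might shift like the patch or printed spots, inflating apparent digestion as the dose rises.

That needs checking in melanoma. In primary glioblastoma cells, knocking down the enzyme Pyk2 can produce tears, probably through tension, in gelatin that holds under controls. Clamping or skipping a rinse cannot remove a cell's own pull. Before thresholding, inspect raw images blind at every dose for sharp gaps beside bright folds. Exclude these from background and degradation measurements, plot torn area separately, and fit only doses where tears and digestion can be told apart.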